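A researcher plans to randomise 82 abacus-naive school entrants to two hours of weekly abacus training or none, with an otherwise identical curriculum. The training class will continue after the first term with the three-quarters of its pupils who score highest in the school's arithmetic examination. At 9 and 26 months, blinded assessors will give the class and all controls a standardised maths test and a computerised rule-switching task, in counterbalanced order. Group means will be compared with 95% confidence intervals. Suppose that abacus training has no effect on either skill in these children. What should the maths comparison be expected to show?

Randomisation makes groups comparable, on average, only while children are analysed as they were allocated. Here the training class loses its weakest quarter in arithmetic, while the controls keep theirs. Arithmetic scores partly reflect lasting differences in ability and home support, so the retained pupils will tend to do better on later maths tests too.

The abacus class should therefore be expected to score higher at both 9 and 26 months, even though training does nothing. The top three-quarters of a normal distribution average about 0.42 standard deviations above the overall mean. If the examination correlates with the later test at around 0.6 to 0.7, that leaves an advantage of roughly 0.25 to 0.3 standard deviations, perhaps fading somewhat with time. With about 31 children against 41, the confidence interval would extend roughly 0.45 either side, so it would often include zero, but it would be centred on a biased estimate.

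Blinding and counterbalancing cannot remove this selection. The researcher should test all 82 children and compare them as originally randomised.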